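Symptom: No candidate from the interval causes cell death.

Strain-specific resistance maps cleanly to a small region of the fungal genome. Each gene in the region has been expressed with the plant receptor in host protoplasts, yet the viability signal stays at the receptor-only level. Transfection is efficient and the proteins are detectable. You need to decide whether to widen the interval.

Likely cause: The region may encode a suppressor. The effector that the receptor detects can be identical across strains and leave no mapping signal. Without it, your wells contain no response for a suppressor to reduce.

Fix: Keep the interval for now. Clone the recognised effector, wherever it lies, and verify that it kills cells with the receptor. Lower the receptor DNA if that kills alone. Then add each candidate's blocked-strain and colonising-strain alleles separately to the lethal combination, keeping effector DNA fixed and filling gaps with a neutral plasmid. Repeat the pairs and run receptor-free controls in the same preparation. Make this your opening screen in future.

Reading the result: Divide the signal a candidate restores by the signal lost when effector is added to receptor. A reproducible positive fraction for the colonising allele only, with no baseline change from either allele, supports suppression. Recovery can be incomplete. Confirm that those alleles match strain phenotypes.

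If no effector is known: Your negative pairs exclude nothing. Retain the candidates until you have a trigger to test them against.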